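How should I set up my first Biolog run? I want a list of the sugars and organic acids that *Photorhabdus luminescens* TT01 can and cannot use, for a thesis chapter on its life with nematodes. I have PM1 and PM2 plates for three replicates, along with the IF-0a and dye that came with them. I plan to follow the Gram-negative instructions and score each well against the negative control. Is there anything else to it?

**Best answer:** Your "cannot use" list could end up containing perfectly usable substrates. TT01 grows and respires poorly in IF-0a, and it doesn't use inorganic nitrogen in these assays. The fluid may inhibit it or lack something it needs.

It respires on many carbon sources in supplemented, ammonium-free M9, so copy that recipe whole:

1. Make 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8, with 1× Dye A.
2. Add 0.05% w/v Casamino Acids. Pilot that amount, since the recipe also appears with 0.5% casein.
3. Suspend cells from LB agar (48 hours, 28°C) to 85% transmittance, then dilute 1:100 in the mix.
4. Dispense 100 µL per well and read for 48 hours at 28°C.

Before opening your PM plates, run both fluids on a plain microplate with identical dye, cell density, Casamino Acids and 20 mM mannose. Include mannose-free blanks, because Casamino Acids supply carbon too. Once M9 gives strong color above its blank, use it for all three replicates.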